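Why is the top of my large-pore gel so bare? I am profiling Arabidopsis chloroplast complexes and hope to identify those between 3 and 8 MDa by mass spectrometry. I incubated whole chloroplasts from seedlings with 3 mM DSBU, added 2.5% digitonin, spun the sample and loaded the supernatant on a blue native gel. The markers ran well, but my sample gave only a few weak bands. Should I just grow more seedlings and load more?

Most people would load more or raise the digitonin, then fall back on dodecyl maltoside. None of that is likely to fill your target range. Cross-linking whole chloroplasts makes them progressively harder to dissolve in digitonin, and dodecyl maltoside frees mainly species under 2 MDa. Your assemblies were probably discarded with the pellet. The links may fasten the crowded thylakoids together, though that explanation is unproven.

The fix is SDS, which covalently joined assemblies can tolerate without separating into subunits. Drop to 1 mM DSBU for two hours at room temperature, then bring the suspension to 1% SDS for 20 minutes. Spin for two minutes at 20,000 × g and load extract worth 20 µg chlorophyll. Keep your large-pore gel, but remove Coomassie from both the sample and the cathode buffer, and add 0.1% SDS to the latter.

The new lane may still look faint, so assess it by summed iBAQ and identified cross-links per slice. Run a DSBU-free SDS extract alongside to test whether the large species need cross-linking, and regard marker-based sizes as apparent.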